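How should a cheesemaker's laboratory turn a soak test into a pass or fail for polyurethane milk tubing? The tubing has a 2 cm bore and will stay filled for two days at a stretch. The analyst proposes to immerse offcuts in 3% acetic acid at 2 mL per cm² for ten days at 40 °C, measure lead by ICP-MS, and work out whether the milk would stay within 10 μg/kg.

Start with what produces the reading. If a surface of area S releases a mass q of lead per unit area into a volume V, the concentration is C = qS/V. With equal q in service, C(use) = C(test) × (S/V in use) ÷ (S/V in the test). This tubing has 2 cm² per mL and the test has 0.5, so the multiplier is four.

That corrects only for geometry, whereas the measured release also depends on the liquid. Using acid alone assumes that acid gives the largest value. Yet lead from polyurethane can be scarcely detectable in acid and more than 100-fold higher in 50% ethanol after ten days at 40 °C, which dwarfs the geometric correction. For other formulations acid gives more, so no fixed factor converts one result into the other.

It follows that both must be measured. Soak separate duplicate offcuts in each liquid under those conditions, with tubing-free blanks of each. Resolve any raised blanks or conflicting duplicates and repeat. Then calculate 4 × max(acid result, ethanol result), and pass the tubing for lead only if this is at most 10 μg/kg.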